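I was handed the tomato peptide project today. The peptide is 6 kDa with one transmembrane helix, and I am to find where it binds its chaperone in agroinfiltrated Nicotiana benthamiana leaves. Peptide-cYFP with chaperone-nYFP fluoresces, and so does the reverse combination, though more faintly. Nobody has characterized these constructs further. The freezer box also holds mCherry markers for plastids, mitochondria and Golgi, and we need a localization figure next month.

Peptide-cYFP is tempting, being brighter and more lightly tagged, but neither quality proves that targeting survives. Even cYFP outweighs this peptide and could hide a whole destination. So I need six mixes, crossing each pairing with each marker, plus controls. I'll begin at OD600 0.1 per strain, image on day three, and titrate to see whether dose shifts the pattern. I'll also clone N-terminal peptide fusions, because both existing versions cover the same end. Until I've compared fragment, end and dose, a dark organelle remains an open question.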